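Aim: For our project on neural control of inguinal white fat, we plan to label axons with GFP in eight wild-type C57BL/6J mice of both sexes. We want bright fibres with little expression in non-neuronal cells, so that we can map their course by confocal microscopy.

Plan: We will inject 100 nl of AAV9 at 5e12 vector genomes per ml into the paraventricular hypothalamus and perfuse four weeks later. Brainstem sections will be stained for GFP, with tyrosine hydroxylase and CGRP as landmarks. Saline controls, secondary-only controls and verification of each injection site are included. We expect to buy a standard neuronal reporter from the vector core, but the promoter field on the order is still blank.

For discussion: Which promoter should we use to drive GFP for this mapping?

Our injection will expose astrocytes and other glia as well as paraventricular neurons, and AAV9 can enter both. With CAG or CMV we would expect strong expression but also labelled glia, which works against our aim and blurs the boundary of the injection site. Since the mice are wild type, we have no Cre line to supply specificity, so the promoter has to do it.

We should also consider which of the labelled cells will show up in the brainstem. The nucleus contains neuroendocrine cells projecting to the pituitary and median eminence, alongside neurons with descending axons. The neuroendocrine cells may be bright at the injection site, but they should contribute little to our sections, so they do not call for a narrower promoter. Narrowing could actually mislead us. An oxytocin promoter would reveal only part of the descending projection, and CaMKII could favour some neurons over others. Neighbouring hypothalamic areas also project to the brainstem, but the small volume and our verification of every site already address spread.

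The remaining worry is whether a general neuronal promoter will make distant axons bright enough. We are delivering 5e8 genomes into a small region, allowing four weeks for GFP to accumulate, and then amplifying the signal with antibody. That should be ample for fibres in the mouse brainstem, so we see little reason to accept glial labelling for extra strength. The saline and secondary-only controls cover background staining. Nor do we need expression in the sympathetic nerves of the fat pad, since these lie across synapses and we are imaging the central projection. The map will show paraventricular axons in general, without singling out those that influence inguinal fat, whichever promoter we choose.

We should put human synapsin 1, usually listed as hSyn, on the form and order the core's standard AAV9 hSyn EGFP. We are confident it suits this mapping, and the plan can go ahead as written.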